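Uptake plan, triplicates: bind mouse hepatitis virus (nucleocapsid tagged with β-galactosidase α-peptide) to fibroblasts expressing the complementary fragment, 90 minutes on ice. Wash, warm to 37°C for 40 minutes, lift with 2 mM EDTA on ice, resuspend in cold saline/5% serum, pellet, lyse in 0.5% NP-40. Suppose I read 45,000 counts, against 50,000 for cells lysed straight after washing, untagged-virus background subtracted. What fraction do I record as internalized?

The calculation 45,000/50,000 measures uptake only if virus remaining outside the cells is removed or gives no signal, so each step needs checking against that requirement.

EDTA releases fibroblasts by disrupting cation-dependent adhesion. However, the viral spike binds its receptor, CEACAM1, through a protein interaction that does not need calcium or magnesium. Most surface virions should therefore stay attached through lifting, resuspension in saline/serum and pelleting.

NP-40 then dissolves viral envelopes as well as cell membranes. Tagged nucleocapsid from surface virions meets the complementary fragment in the lysate and forms active enzyme, just as internalized nucleocapsid does. The reference sample shows how large this effect is: cells kept on ice, with essentially no uptake, give the full 50,000 counts. Subtracting untagged-virus background does not correct for it.

No internalized fraction can be recorded from these data. The 90% represents signal remaining cell-associated, and could arise with almost no uptake or nearly complete uptake. Surface virus should be stripped on ice with a protease such as proteinase K, followed by inhibition and washing before lysis to protect the reporter. An unwarmed, stripped control should fall close to background. The internalized fraction is then approximately (warmed stripped − unwarmed stripped)/(unwarmed unstripped − unwarmed stripped).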